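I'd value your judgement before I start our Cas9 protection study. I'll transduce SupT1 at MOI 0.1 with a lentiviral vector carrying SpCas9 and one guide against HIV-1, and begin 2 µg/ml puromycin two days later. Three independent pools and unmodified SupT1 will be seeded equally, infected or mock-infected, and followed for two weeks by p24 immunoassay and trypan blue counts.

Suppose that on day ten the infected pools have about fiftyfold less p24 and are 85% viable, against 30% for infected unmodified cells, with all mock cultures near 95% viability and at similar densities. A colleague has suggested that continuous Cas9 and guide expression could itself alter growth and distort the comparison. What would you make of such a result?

Your colleague's mechanism is possible, since slower-growing cells can support less HIV replication, and modest differences compound over several rounds of infection. But a growth burden large enough to explain fiftyfold less p24 should show in the mock cultures, and yours match in both density and viability. Provided the earlier counts agree too, so that the cultures haven't simply reached the same plateau, I would dismiss it.

If the conclusion proved wrong despite those controls, I would look back to transduction and selection, which could change susceptibility without changing growth. You might, for instance, recover cells with little CD4 or CXCR4. That is a real hazard with single clones, but puromycin doesn't select for receptor loss, and three independent polyclonal pools are very unlikely to share that accident. The vector could also compete with HIV for Tat, Rev or packaging, but at MOI 0.1 about 95% of transduced cells should carry one copy, and a single standard self-inactivating vector is a poor candidate for an effect this large. A non-targeting guide pool would formally establish guide dependence, though I would expect it to behave like unmodified SupT1.

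I would read the result as substantial protection, most likely from guide-directed Cas9 activity. Lower p24 alongside 85% versus 30% viability is what suppressed viral spread looks like, whereas toxicity would also have harmed the mock pools. Go ahead as planned, and describe it as strong suppression at day ten, with the later samples showing whether it holds through two weeks.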